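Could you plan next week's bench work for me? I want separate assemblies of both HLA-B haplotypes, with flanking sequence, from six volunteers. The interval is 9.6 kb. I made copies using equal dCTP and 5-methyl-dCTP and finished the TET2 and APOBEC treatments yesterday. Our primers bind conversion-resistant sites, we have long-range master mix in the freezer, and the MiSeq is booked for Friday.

Get the 5-methyl-dCTP out again, because it belongs in this amplification too. A standard master mix looks sufficient now that the marks are fixed, but it can leave you without a 9.6 kb band. Adding the methylated nucleotide can make such templates amplify efficiently without altering their marks.

1. On Monday, pilot one volunteer's sample. Choose a uracil-tolerant long-range enzyme that incorporates methylated dCTP and comes with separate nucleotides.
2. Prepare 50 µl containing template, enzyme, 1× buffer, 2 mM magnesium, 0.3 µM of each primer, 200 µM each of dATP, dGTP and dTTP, and **100 µM dCTP plus 100 µM 5-methyl-dCTP**. Make a twin with standard nucleotides, since the benefit is not established for every enzyme or locus.
3. After two minutes at 94 °C, cycle through 15 seconds at 94 °C, 30 seconds of annealing and 12 minutes at 66 °C.
4. On Tuesday, inspect aliquots from cycles 15, 20, 25 and 30. Process everyone at the lowest count that supplies enough full-length DNA.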